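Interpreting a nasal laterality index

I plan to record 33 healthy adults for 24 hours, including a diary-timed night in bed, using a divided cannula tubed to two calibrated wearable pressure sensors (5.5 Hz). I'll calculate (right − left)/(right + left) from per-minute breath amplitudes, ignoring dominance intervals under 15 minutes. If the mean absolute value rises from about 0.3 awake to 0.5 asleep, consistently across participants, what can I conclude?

You can conclude that nasal airflow is more one-sided during the night's sleep than during waking hours. On your amplitude measure, 0.3 corresponds to a split of about 65:35 and 0.5 to about 75:25. The absolute value describes the strength of dominance, whichever nostril leads.

Because the index is a ratio, quieter breathing at night largely cancels out. A sleeper might roll onto one tube and mimic dominance, but a pressure line carries almost no flow and keeps transmitting until it is nearly sealed. A sealed line would push the absolute index towards 1, and raising the mean from 0.3 to 0.5 that way would take roughly 30% of the night, or over two hours, in participant after participant. Occasional pinching is very unlikely to do that, and it would leave conspicuously flat traces.

The rise fits normal nasal physiology, including congestion of the lower nostril when lying on one side, so it describes sleep as it naturally occurs in bed. Report the paired sleep–wake difference and its confidence interval across the 33 participants.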